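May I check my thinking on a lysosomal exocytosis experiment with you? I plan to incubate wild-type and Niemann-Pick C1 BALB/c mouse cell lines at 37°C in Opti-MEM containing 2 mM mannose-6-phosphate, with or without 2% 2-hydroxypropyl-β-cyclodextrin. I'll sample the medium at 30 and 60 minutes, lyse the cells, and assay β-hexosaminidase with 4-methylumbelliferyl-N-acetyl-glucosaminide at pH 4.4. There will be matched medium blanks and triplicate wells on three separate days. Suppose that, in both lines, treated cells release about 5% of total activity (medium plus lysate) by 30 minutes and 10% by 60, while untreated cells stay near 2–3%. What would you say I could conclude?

Your treated cells lose some plasma membrane cholesterol, so the first alternative I'd weigh is leakage, which untreated wells would not cancel. To explain the excess, roughly 7–8% of cells would have to release all their hexosaminidase within an hour, or more cells part of it. The enzyme sits behind the lysosomal membrane as well as the plasma membrane, so slight surface leakiness would not simply let it out. Your dose is roughly 14 mM, and the hydroxypropyl derivative is considerably gentler than methyl-β-cyclodextrin. Cultured cells generally tolerate that for an hour, making so much rupture unlikely. Measuring LDH in the same medium would confirm this, since rupture should release at least as large a fraction of that cytosolic enzyme.

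The other difference is that cyclodextrin accompanies the treated medium into your assay, but is largely absent from lysates and control medium. It can bind the substrate or fluorophore, and blanks correct only background, leaving any change in assay response. However, it would need to raise the signal about fourfold after dilution, whereas substrate binding would tend to lower it. A constant assay factor also would not explain treated release doubling while controls barely move.

I would conclude that cyclodextrin stimulates time-dependent lysosomal enzyme release, most likely by exocytosis, reaching about three to five times control at an hour. With mannose-6-phosphate limiting recapture in both arms, altered reuptake is a poor explanation. The similar response in both lines indicates that release does not require functional NPC1, although it does not yet show that stored cholesterol is cleared.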